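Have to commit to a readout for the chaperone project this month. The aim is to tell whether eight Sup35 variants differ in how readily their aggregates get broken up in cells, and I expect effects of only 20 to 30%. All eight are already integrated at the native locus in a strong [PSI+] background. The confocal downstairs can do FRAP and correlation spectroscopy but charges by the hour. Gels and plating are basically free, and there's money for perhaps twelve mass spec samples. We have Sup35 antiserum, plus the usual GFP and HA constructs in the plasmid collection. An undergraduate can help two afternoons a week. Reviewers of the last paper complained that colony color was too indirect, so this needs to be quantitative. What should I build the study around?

Build it around propagon recovery after guanidine, using your untagged strains. It gives a rate in living cells, costs mostly plates, and avoids tags that could shift fragmentation as much as your variants do.

1. Deplete propagons in 3 mM guanidine hydrochloride for about five generations, checking that nearly all cells remain [PSI+].
2. Wash, then sample about five times over two to three hours of recovery.
3. Plate single cells on guanidine, then spread each whole small colony on medium lacking adenine. Prion-positive colonies estimate the founder's propagons. Confirm that a sample is curable.
4. Fit the amplification rate, starting with 15 to 20 founders per time point and four independent cultures, with wild type in every batch.

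Counts are noisy, so spend this month piloting wild type against partial Hsp104 inhibition with low guanidine. That tells you what replication a 20% effect needs. Have the undergraduate pour plates and count coded photographs.

Recovery also depends on aggregate growth, so pair it with SDD-AGE and soluble Sup35 measurements. Slower recovery with larger polymers argues for poorer fragmentation.

If the pilot is too noisy, use your antiserum to quantify Sup35 resolubilization during a cycloheximide chase, with and without guanidine. Save the confocal and mass spec for the best two variants, since mobility and chaperone binding only indirectly report breakup. Your GFP and HA constructs are probably NM fragments, which can erase a small size difference even at single copy with the matching mutation. For those follow-ups, prefer tagged full-length Sup35, and check by SDD-AGE that any tracer preserves the difference between the untagged strains.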